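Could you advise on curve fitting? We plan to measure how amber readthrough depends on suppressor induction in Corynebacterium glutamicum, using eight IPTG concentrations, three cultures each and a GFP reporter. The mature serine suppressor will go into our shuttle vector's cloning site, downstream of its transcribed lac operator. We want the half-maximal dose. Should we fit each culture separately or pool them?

Either fit assumes that more transcription yields more working tRNA, and your vector puts something between those two. It adds its own sequence to the front of whatever you insert. For products whose ends must be exact, this makes output depend on a trimming step that may not work on artificial material.

Here the operator and part of the cloning site will precede the tRNA, awaiting RNase P. A comparable extension from a lactate-responsive promoter silences a leucine suppressor in E. coli. As the explanation is unknown, I can only flag the risk for your organism and tRNA. If it applies, all eight doses will read near background, and any half-maximal value that the software returns will be meaningless.

So establish that there is a curve to fit. Leave the operator in place and make a version with a hammerhead ribozyme directly ahead of the tRNA, the remedy that works in E. coli. Hammerheads tolerate upstream extensions, so keep any 5′ cloning sequence on that side. The cut must land immediately before the tRNA's first base, and the ribozyme's 5′ arm must complement the first several. Include a processable trailer and terminator. Borrowing a native leader would be an untried approach.

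Test both versions at zero and full IPTG, beside a constitutive suppressor. Then titrate one that responds, fitting each culture separately to estimate biological variation.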